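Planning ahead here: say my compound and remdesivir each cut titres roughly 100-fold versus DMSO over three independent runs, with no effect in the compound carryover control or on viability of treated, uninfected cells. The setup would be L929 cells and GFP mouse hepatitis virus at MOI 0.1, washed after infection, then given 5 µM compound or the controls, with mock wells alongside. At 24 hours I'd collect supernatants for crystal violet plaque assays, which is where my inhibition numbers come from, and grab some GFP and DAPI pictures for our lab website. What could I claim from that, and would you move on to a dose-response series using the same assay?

My first concern with a hundredfold drop is whether the compound could produce it without acting on the infection in the original wells. It travels with the supernatant onto the plaque monolayers, where it could suppress plaques and mimic a low titre. The carryover control addresses exactly that, and shows no effect. It could also starve the virus of hosts by killing L929 cells, but treated, uninfected cells remain viable. A subtler effect on host metabolism is possible, though that would be a question about how the inhibition works.

DMSO can affect cells by itself, but it is the comparator. Washing removes most of the inoculum and could dislodge a few cells, equally across treatments. Any remaining input virus would raise the floor of the assay and tend to understate inhibition. Remdesivir giving a similar reduction shows that the system responds to a known inhibitor, and three independent runs make a handling accident unlikely.

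The compound might fluoresce or quench GFP, and fused cells could complicate DAPI counts. Neither matters to the numbers, because the pictures are for the website and the plaques are read with crystal violet. The GFP insertion might attenuate the virus somewhat, but every infected well receives the same virus.

At MOI 0.1, 24 hours allows several rounds of infection. Although treatment begins after the first entry step, the compound could still act on later entry, RNA synthesis, assembly, release or the infectivity of progeny. I therefore could not name a target or a stage. Nor would matching remdesivir at one concentration establish equal potency, since either could be on the plateau of its curve.

If the results come out as described, I would claim that 5 µM compound, added after infection, reduces the infectious yield of this reporter mouse hepatitis virus in L929 cells about a hundredfold at 24 hours, without detectable loss of viability in uninfected cells. I see nothing that needs repairing first, and would move straight on to the dose-response series with the same assay and its existing controls.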